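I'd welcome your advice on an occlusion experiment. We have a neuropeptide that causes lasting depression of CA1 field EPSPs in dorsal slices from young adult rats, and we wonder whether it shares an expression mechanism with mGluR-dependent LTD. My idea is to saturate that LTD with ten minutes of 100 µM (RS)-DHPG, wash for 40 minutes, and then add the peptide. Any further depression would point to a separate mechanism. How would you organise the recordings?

Establish saturation first, because your planned treatment probably leaves about half of the DHPG-inducible LTD unused. Half-maximal depression takes roughly 120 µM in dorsal rat CA1 and 70 µM in ventral CA1. Your peptide could therefore add depression through exactly the same mechanism.

Begin by giving separate slices vehicle, 100 µM, 300 µM, 1 mM or 3 mM for ten minutes. Plot field EPSP slope against fibre volley amplitude beforehand and after your washout, then compute LTD (%) = 100 × (1 − gradient after / gradient before). Adopt 1 mM if 3 mM does no more. Make sure it leaves fibre volleys steady and fails to depress responses when mGlu1 and mGlu5 are both blocked, since its selectivity is unproven.

These concentrations rest on limited evidence for single applications, so check whether a second application adds LTD and whether the plateau holds at your final measurement time.

Once further DHPG adds nothing, compare the peptide's effect after DHPG with its effect after time-matched vehicle, normalising each to the response just before the peptide.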